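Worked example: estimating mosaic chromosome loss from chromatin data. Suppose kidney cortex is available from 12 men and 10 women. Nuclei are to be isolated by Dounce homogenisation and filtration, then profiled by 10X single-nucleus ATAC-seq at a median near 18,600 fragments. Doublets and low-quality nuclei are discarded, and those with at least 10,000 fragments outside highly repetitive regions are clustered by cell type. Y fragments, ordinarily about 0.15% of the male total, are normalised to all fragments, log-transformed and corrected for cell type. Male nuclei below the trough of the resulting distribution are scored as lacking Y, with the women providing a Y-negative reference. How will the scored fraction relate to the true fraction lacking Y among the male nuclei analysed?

Let's follow one male nucleus. It is released by the Dounce, filtered, held cold, exposed to transposase and enclosed in a droplet. Waiting may degrade its chromatin, but it will not selectively remove Y. Damage affects fragments broadly, and badly damaged nuclei fail our filters.

Could we then miss its Y by chance? At our 10,000-fragment floor we expect about 15 Y fragments, and at 18,600 about 28. With Poisson sampling, even the shallowest nucleus has roughly a three in ten million chance of giving none, and a one in a thousand chance of giving four or fewer. Accessibility differences broaden that tail, but we correct for cell type, and Y recovery would have to drop severalfold to cause much confusion.

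Now we follow a nucleus truly lacking Y. It might acquire stray DNA or mismapped reads, but it needs several such fragments to cross the trough. The women show us the background, and doublet removal limits rescue by a normal partner. We keep zero counts through the log transformation with a pseudocount.

We should therefore see well-separated groups, with the scored fraction closely matching the true fraction lacking Y among the male nuclei analysed. Residual errors would matter mainly if loss were extremely rare.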